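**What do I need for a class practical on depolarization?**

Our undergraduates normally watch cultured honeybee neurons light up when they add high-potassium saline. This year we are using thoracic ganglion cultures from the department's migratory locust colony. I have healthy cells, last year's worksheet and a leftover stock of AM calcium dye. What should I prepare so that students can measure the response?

**Best answer:** Check the dye first. Cultured locust neurons quickly lock away and pump out several common AM indicators, so the bee recipe could leave healthy cells looking unresponsive. Try Cal-520 AM at 8 µM for 90 minutes at 30 °C, beside your leftover stock. Its track record is in antennal lobe cultures, so verify it in your thoracic cells. During a rehearsal, add 5 µM calcimycin to separate dishes at the start and end. This ionophore raises calcium directly, so choose a dye that brightens strongly at both times.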